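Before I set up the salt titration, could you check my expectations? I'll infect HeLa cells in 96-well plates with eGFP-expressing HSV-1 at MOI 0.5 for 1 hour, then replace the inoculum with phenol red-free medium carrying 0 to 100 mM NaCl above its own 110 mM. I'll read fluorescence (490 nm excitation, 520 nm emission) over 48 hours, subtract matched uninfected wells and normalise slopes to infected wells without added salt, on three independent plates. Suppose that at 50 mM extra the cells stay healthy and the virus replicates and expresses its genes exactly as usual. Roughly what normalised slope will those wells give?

Let's follow the signal from virus to plate reader. Every well receives the same inoculum before the salt goes on, so initial entry is matched. On your assumption, replication and gene expression are also unchanged, giving the same amount of eGFP over time. Any difference must then arise in how that protein matures, fluoresces or is detected.

Could salt dim it? The extra 50 mM adds roughly 100 mOsm per litre, but the eGFP is inside cells that regulate their volume, ions and pH. Unlike some yellow variants, eGFP is barely sensitive to chloride near neutral pH. Appreciable dimming would need sustained acidification towards its pKa of about 6, which is implausible in healthy cells. A chloride-derived oxidant such as hypochlorous acid can bleach it, but HeLa cells lack the abundant myeloperoxidase of neutrophils, and cellular thiols would consume small amounts first. Enough oxidant to bleach much of the eGFP should also harm the cells.

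The protein could also leak out late in infection, but you do not wash before reading, so it stays in the well, and leakage should be similar in both groups. Slight cell shrinkage concentrates eGFP without changing its total amount. Finally, NaCl neither absorbs nor fluoresces at these wavelengths, and your matched uninfected wells remove background from the cells and medium.

You should therefore expect a normalised slope of about 1.0, or 100% of the infected control, within ordinary plate scatter, using the same time window for both. A substantial, reproducible drop at 50 mM would point to a real change in infection, expression or cell condition.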